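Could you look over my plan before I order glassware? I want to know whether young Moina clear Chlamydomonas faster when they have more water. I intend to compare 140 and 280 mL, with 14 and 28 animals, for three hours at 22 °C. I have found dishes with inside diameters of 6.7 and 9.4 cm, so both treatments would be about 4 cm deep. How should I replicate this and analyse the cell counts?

Change the order so that both volumes have the same ratio of water depth to diameter. Your dishes give about 0.60 and 0.43. Widening at a fixed depth generally raises clearance, so your larger treatment could come out ahead because of its shape. Filling one dish type deeper would push the result the other way. The likely reason is that animals in relatively tall water spend longer swimming upward, rest more and meet less food.

1. Choose the ratio r first, matching any earlier assay you need to compare against. Calculate D = (4V/(πr))^(1/3) and h = rD, in millilitres and centimetres. At r = 0.4, your 140 mL needs a diameter of 7.6 cm and a depth of 3.1 cm, while 280 mL needs 9.6 and 3.8 cm.

2. Add a second ratio, because proportional scaling still alters depth and has not itself been directly validated. At r = 0.8, the diameters are 6.1 and 7.6 cm, with depths of about 4.8 and 6.1 cm.

3. Prepare six grazed dishes and six without animals for each combination, making 48. Keep your 100 animals per litre, and use equal body sizes, starting food and intermittent mixing.

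4. Work out each dish's clearance as V × ln(Cc/Cg)/(Nt). Cc is the final algal density in the matching controls, Cg is the final grazed density, N is 14 or 28, and t is three hours.

5. Confirm that oxygen and control densities agree across shapes. Agreement helps exclude other explanations, but it leaves the behavioural effect in place.

6. Fit volume, ratio and their interaction. A similar volume effect at both ratios supports your idea, whereas an interaction means that the answer depends on shape.

7. If you can, film from two perpendicular directions and divide total distance by total time, including rests. The link between speed and clearance is correlational, so use it for interpretation and never to adjust your rates.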